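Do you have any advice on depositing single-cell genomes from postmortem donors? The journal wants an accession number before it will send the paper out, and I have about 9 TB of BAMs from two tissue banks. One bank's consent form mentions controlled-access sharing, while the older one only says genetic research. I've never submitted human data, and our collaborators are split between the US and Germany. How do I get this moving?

Start a controlled-access submission now, using dbGaP if you're NIH funded and otherwise EGA. Both serve US and German researchers.

- Send both consent forms to your ethics board and the banks today, since approval is usually the slowest step. Ask for a written decision on the older form. If it's refused, deposit the covered donors and explain the restriction.
- Ask your research office about institutional certification or data access agreements, and have the German side check its privacy requirements.
- Register the study, and ask the editor whether an accession or confirmation of submission will do while files follow.
- Once cleared, remove identifiers from filenames and BAM headers, and convert to CRAM to save roughly a third or more. Keep the exact reference, and test one upload first.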